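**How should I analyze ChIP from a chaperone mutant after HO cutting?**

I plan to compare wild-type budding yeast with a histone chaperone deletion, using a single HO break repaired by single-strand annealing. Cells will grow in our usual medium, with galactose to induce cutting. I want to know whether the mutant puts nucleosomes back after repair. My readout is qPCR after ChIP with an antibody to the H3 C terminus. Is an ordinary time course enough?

**Best answer**

Yes. There is a known problem in this system when people use H3K56ac to follow new histones. Sirtuin deacetylation keeps that mark from building up, so H3K56ac per H3 fails to rise although chromatin reassembles. Detecting the rise takes closely sampled cultures with and without 25 mM nicotinamide, plus an uncut locus.

Your antibody, however, measures total H3, whether or not K56 is acetylated. Removing the acetyl group does not hide the histone from it, so you need no inhibitor.

1. Grow both strains under the same conditions, and take a sample of each before adding galactose.
2. Induce HO and collect samples through cutting, repair and recovery. Take enough to see both the fall and the return of H3, since a normal final value alone cannot show that histones ever left.
3. Crosslink and shear all samples in the same way. Save an input aliquot from each, and immunoprecipitate H3.
4. Run qPCR near the break, for example 0.6 kb away in sequence retained after repair, and at an uncut locus such as SMC2.
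5. Calculate H3 IP/input at each locus. Divide the break value by the uncut value, then express that relative to the same strain's precut sample.
6. Measure cutting and repair product formation in genomic DNA from the same time points. A mutant that cuts poorly or repairs slowly could have a different H3 curve for that reason alone.
7. Repeat with independent cultures, and plot H3 alongside repair for each strain.

Expect wild-type H3 to fall and then recover. If the mutant recovers similarly, it reassembles chromatin by this assay. If it completes repair but H3 stays low or returns late, score it as defective in reassembly. Go ahead with your ordinary H3 time course.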